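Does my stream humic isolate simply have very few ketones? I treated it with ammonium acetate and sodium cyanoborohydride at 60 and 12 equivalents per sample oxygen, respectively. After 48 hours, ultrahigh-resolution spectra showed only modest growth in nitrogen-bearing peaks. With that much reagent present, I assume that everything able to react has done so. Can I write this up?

You cannot conclude that yet, because surplus reagent can reduce amination. At doses like yours, the nitrogen-bearing signal may be around half its maximum, much as if you had added too little. Repeat at 10/2 and 2/0.4 equivalents beside your present dose and untreated controls. Keep whichever maximizes both that signal and the nitrogen in the extract. Do check, as the effect is documented for just one material. Even the best dose leaves ketones unreacted. Seven days of stirring converts more, at the expense of carbon recovery, and your estimate remains a lower bound.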